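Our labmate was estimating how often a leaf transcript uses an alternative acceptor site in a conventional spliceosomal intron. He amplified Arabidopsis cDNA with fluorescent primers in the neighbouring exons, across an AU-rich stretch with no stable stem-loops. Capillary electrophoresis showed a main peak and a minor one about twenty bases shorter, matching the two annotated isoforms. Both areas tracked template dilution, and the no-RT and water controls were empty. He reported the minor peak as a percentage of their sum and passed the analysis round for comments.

Two peaks like these arise when the spliceosome joins one donor site to either of two acceptors. The resulting mRNAs are copied into cDNA and amplified by the same primers. Because the products are close in length and each carries one dye, their areas approximate the proportions of the two isoforms, provided the response is linear.

The traces resemble those from bZIP60 splicing assays, where a minor short peak can mislead. There, PCR crosses a double hairpin, which is the probable reason that purely unspliced template gives some spliced-size product. Low-level splicing can be claimed only after subtracting the signal from genomic DNA amplified alongside.

This amplicon has no such structure, so that reason for a correction is absent. Genomic DNA would also retain the intron and would not represent either mature transcript. Saturation is no obstacle either, since both peaks followed the dilution series. His percentage is the appropriate measure, and he should complete the work as planned:

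1. Keep the cDNA input and cycle number within the range already shown to be linear.
2. Assign both peaks against the internal size standard, and integrate them with the same baseline settings in every trace.
3. Calculate alternative acceptor use as 100 × A / (A + M), where A is the area of the shorter product and M is the area of the main product.
4. Average technical repeats within each plant, then give the mean and standard deviation across independent plants.
5. Continue to include water and no-RT reactions in each batch, and state the primers and cycle number in the methods.

The review found nothing that needs changing. The result can be reported as the share of these two isoforms that uses the alternative acceptor in leaves.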